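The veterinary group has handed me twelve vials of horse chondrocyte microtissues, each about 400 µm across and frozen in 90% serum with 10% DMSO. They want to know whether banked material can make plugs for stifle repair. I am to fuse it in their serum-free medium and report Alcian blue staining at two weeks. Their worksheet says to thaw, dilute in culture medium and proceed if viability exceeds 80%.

That threshold tells me little, because it matters where the dead cells are. With evenly spread cells, the fraction in an outer shell is 1 − (1 − t/R)³, for thickness t and radius R. Losing the outer 10 µm here would leave 86% alive, yet every fusing face would be dead.

The worksheet's dilution risks exactly that. It strips away protein together with DMSO, which can kill surface cells, presumably by oncotic shock, and leave lasting seams low in glycosaminoglycan. I might wrongly conclude that horse tissue banks badly.

So I will thaw at 37 °C and wash each 1 mL in 10 mL of warm, DMSO-free medium containing 90% serum. Five minutes in 50% serum and five in 10% will follow, both warm, before I wash into serum-free medium and fuse at 2% oxygen.

Support for this is thin, and I cannot assume it holds for horses. I will first compare both thawing routes with matched unfrozen microtissues, using confocal live/dead images and day-fourteen staining of the joints.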